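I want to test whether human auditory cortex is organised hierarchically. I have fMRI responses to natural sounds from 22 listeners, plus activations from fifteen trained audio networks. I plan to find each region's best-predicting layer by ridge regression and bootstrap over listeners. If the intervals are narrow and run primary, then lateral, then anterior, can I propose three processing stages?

Each depth comes from listeners' responses passed through a similarity metric, and your bootstrap varies only the listeners. In auditory fMRI, group-averaged assignments across networks and regions replicate closely under regression or representational similarity analysis (RSA), yet the two agree only weakly.

Run both. Correlate depths across network-region pairs between listener halves, then between metrics. Agreement well below both reliabilities means method dependence. Test regional differences under each metric, paired within network. An order among non-primary regions isn't established, so propose only what both support, perhaps just primary shallower than non-primary.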